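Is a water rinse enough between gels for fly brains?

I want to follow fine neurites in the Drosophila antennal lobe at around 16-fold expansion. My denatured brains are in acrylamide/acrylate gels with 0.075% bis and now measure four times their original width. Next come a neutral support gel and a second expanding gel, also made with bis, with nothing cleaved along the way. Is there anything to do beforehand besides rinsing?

Best answer: Give the gels a radical treatment with no monomer present, once now and again after the support gel sets. Use 0.2% APS plus 0.2% TEMED in pure water, rocking gently at 37 °C for 2.5 hours. Follow each treatment with half an hour in 37 °C water and half an hour in room-temperature water, or carried-over initiator may gel your next soak.

Rinsing only removes what is loose. Your gel also holds bis molecules that joined a chain at one end and still have a reactive vinyl at the other. New chains can incorporate those, stitching together networks that need to rearrange as they swell. That may cost you expansion or warp your neurites. APS and TEMED use up the vinyls first. The support gel introduces a fresh supply, which is why you treat twice.

Some people's uncleaved recipes work without this, and its separate contribution isn't established. Leave a few brains untreated, align before and after images, and compare enlargement, warping and neurite breaks. If you stain before the second treatment, confirm that your dyes tolerate it.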